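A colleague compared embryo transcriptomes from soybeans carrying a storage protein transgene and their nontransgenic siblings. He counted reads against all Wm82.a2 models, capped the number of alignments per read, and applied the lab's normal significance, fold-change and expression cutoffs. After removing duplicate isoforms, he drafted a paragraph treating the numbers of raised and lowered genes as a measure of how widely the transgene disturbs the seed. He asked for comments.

Review: These totals may count one difference dozens of times. Wm82.a2 includes rDNA segments among its genes, and they appear lower together in whichever group has less residual rRNA. None of his filters reliably excludes them.

He should run barrnap on the assembly, intersect its rRNA predictions with the gene coordinates and inspect the overlaps. After setting confirmed rDNA models aside, he should normalize and test afresh. The paragraph needs both directions reported with and without those models. Their contribution varies, and that comparison will show whether his conclusion holds.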